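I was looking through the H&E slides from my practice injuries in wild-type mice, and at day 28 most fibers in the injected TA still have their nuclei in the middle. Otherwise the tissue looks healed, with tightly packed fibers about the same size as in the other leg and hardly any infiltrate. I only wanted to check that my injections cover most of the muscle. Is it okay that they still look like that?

Yes, that's normal. Regenerated mouse fibers keep their central nuclei for months, and many retain them indefinitely. Tightly packed fibers of normal size with little infiltrate are just what you'd expect from a successful repair at day 28.

Those nuclei also give you a lasting record of which fibers were injured, so finding them in most fibers means your injections are reaching most of the muscle. To put a number on it, image a whole mid-belly cross section and count the percentage of fibers with at least one central nucleus. Roughly 80% or more is a reasonable working target, compared with a few percent at most in the uninjected leg. The count slightly underestimates coverage because a thin section can pass between the nuclei of a regenerated fiber.

Look at where the fibers with only peripheral nuclei sit. Scattered ones are usually that sectioning effect, whereas a solid patch or rim suggests an area you missed. If you have tissue left, check a proximal and a distal level too, since the ends are easier to miss. Should the same region be spared in several mice, run the needle along the muscle's long axis and inject slowly as you withdraw, or split the volume between two or three sites. Otherwise, keep your technique as it is.

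For the real experiments, measure fiber size in the centrally nucleated fibers, so that spared ones don't dilute any difference in regeneration.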